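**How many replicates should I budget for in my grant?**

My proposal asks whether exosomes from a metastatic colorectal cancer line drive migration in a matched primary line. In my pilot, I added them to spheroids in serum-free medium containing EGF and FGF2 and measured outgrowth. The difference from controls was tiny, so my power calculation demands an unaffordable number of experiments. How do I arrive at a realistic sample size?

**Best answer:** Redo the pilot before powering it. Your recipients have their own exosomes plus growth factors, which may leave little response to detect, however many replicates you buy. Find a GW4869 dose that cuts vesicle release per cell without reducing viability. Compare donor exosomes with plain liposomes both under inhibitor and under matched DMSO. Then base your sample size on the smallest worthwhile rescue under inhibitor and its variation between independent experiments. Evidence for this approach is limited, so confirm rescue first, and frame the aim as restoring migration after secretion is reduced.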